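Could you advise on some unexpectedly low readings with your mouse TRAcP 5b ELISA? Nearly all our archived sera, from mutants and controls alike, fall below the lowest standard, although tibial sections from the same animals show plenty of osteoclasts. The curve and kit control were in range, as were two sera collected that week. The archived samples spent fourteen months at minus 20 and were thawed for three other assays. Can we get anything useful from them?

Probably not for TRAcP 5b, unfortunately. The likeliest explanation is that the enzyme lost activity in storage. The assay measures active enzyme, which survives poorly over long periods at minus 20 and through repeated thawing. Your curve, kit control and fresh sera show that the assay is working, so the low readings don't conflict with your histology.

I wouldn't extrapolate below the curve, load more serum or apply a correction factor. Losses vary between tubes, so even the few measurable values won't give a trustworthy comparison between genotypes.

You can still get at the biology, and I'd work in this order:

1. Look for unthawed aliquots from the same animals, ideally kept at minus 80. Test a few beside their archived counterparts and a fresh serum before committing a plate. Normal readings would confirm storage loss and give you usable material.

2. Quantify the tibial sections. Serum TRAcP 5b mainly reflects osteoclast number, so blinded counts of osteoclasts per millimetre of bone surface on TRAP-stained sections answer much the same question in the same mice. Use a consistent region below the growth plate and two or three sections per animal.

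3. Consider the remaining serum for P1NP or CTX, which don't depend on enzyme activity. They report formation and resorption respectively, and may also have deteriorated, so check each kit's stability limits and pilot a few archived controls against fresh sera from similar mice. Treat the results as supporting evidence, provided both groups were handled alike.

4. If you need TRAcP 5b itself, bleed a new set of mutants and littermates matched for age and sex. The assay uses little serum, so a survival bleed should be enough.

For new collections, separate the serum promptly after clotting, avoid haemolysis, and freeze single-use aliquots at minus 80. If one tube must serve several assays, run TRAcP 5b on the first thaw.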